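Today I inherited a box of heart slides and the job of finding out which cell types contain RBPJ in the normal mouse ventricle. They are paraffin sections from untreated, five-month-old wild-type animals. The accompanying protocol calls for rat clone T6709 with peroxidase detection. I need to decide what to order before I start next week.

I should buy a total-RBPJ antibody, such as Cell Signaling's rabbit D10A4, and build the map with that. T6709 staining seems to reflect Notch activation, which is scarce in these hearts. I could end up with nearly empty slides and wrongly call the protein absent. I'll start D10A4 at 1:300 after pH 9 heat retrieval, expecting nuclear signal in both myocytes and non-myocytes. Not every lab finds the same difference between clones, so I'll spend two consecutive sections comparing them before I use up the box.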